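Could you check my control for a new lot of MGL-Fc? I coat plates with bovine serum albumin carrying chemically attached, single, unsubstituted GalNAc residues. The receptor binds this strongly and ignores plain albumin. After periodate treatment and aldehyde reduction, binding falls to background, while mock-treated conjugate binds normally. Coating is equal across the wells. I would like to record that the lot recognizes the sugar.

Go ahead and record that. Periodate can mislead on complex glycans, where resistant inner residues survive and may become easier to reach, raising one lectin's binding while others fall. Your conjugate carries only single, unsubstituted GalNAc residues. Each has an oxidizable diol, and no further sugar lies beneath it, so the oxidized conjugate is a suitable negative control.

Subtract its signal from the mock-treated signal at each receptor concentration and plot the binding curve. With equal coating and negative albumin wells, the loss supports GalNAc-dependent recognition.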